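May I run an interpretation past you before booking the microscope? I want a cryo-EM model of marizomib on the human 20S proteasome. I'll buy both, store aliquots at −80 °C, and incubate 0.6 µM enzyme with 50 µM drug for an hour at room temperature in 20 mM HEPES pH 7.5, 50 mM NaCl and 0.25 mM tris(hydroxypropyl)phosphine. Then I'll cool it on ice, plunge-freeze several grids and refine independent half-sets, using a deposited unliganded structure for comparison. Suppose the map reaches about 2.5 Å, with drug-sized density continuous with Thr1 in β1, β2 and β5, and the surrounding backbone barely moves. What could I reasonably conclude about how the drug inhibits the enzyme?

The proteasome cuts peptides using the hydroxyl of Thr1 in β1, β2 and β5. That same hydroxyl attacks marizomib's β-lactone, opening it and forming an ester. The drug's newly freed hydroxyl then displaces chloride to close a tetrahydrofuran ring, which hinders the water attack that would release the enzyme. You have 3.6 µM catalytic sites, so the drug is in about fourteenfold excess, with ample time to react.

Could either purchase be inactive, leaving you with a picture of dead enzyme? Hydrolysed drug would have lost its reactive lactone, and damaged active sites would be poorly acylated. Either failure would give empty or weakly occupied pockets. Drug-sized density joined to Thr1 in all three subunits is itself evidence that both partners were competent, so that worry doesn't survive the result you describe.

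I would conclude that marizomib inhibits by covalently capping the catalytic nucleophile and occupying the adjoining substrate pocket at the caspase-like, trypsin-like and chymotrypsin-like sites. The nearly unchanged backbone indicates that it fits largely preformed pockets and blocks them directly, with no large rearrangement needed. All three types of site can thus be engaged under your saturating conditions.

At about 2.5 Å, you should be able to build the ester-linked adduct, place its cyclohexenyl group in each S1 pocket and its ester carbonyl toward the oxyanion hole, and compare contacts among the subunits. I'd go ahead and book the microscope.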